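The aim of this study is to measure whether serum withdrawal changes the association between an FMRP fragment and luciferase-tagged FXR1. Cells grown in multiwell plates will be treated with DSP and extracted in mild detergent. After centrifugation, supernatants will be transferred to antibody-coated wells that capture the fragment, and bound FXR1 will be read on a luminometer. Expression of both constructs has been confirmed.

Each reading arises only from complexes that survive centrifugation. Conventional 0.5–1 mM DSP can pellet most of this bait, and several twofold dilutions may still be excessive. We will therefore provisionally use 10 µM for 30 minutes at room temperature, testing zero and 0.5–100 µM in both serum conditions. Reducing blots will give pellet-to-supernatant ratios for bait and partner. Analysis will use the highest dose before either ratio clearly rises above its untreated value. Because this range is unvalidated for plate assays, we will also compare partner capture with and without DSP.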